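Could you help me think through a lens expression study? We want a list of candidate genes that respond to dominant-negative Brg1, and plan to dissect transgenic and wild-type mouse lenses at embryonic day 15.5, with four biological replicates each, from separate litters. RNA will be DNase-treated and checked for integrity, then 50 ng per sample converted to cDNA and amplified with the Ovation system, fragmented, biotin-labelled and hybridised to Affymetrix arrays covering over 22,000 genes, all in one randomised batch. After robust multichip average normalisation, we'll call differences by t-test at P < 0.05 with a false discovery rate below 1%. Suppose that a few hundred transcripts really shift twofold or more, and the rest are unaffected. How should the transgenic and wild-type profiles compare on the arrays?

The first consideration is whether amplification could manufacture differences. At roughly 2% messenger RNA, 50 ng contains about 1 ng of message, or around a billion molecules. A transcript present at one part per million therefore starts with about a thousand copies, giving sampling noise of a few percent, or perhaps 10% with inefficient conversion. That is small beside a twofold shift. Ovation amplification is approximately linear, and its sequence biases apply to both genotypes, so they largely cancel in one randomised batch.

Saturation matters mainly for crystallins, which are abundant enough to approach the array's ceiling and have their changes compressed. They occupy only a few dozen probe sets, however. Normalisation should also hold, since a few hundred changing transcripts represent just 1 to 2% of those measured.

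Multiple testing is the remaining concern. Alone, P < 0.05 would admit roughly 1,100 unchanged genes, but the 1% false discovery limit reduces that to about two in a list of 200. The cost is sensitivity. Such a list requires P below roughly 0.0001, or a t statistic near 9 with six degrees of freedom. A twofold change gives about 9 when the replicate standard deviation is 0.15 log2 units, but only about 5 at 0.3. Larger or more consistent shifts will therefore pass, while noisier twofold shifts will be missed.

The two profiles should be closely similar overall, with most transcripts on the diagonal and a distinct minority reproducibly higher or lower in transgenic lenses. The called list should be overwhelmingly real, though incomplete, probably containing tens to a few hundred genes with somewhat compressed fold changes. The plan is suitable for finding candidates, which will include both direct and downstream responses to Brg1 inhibition.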